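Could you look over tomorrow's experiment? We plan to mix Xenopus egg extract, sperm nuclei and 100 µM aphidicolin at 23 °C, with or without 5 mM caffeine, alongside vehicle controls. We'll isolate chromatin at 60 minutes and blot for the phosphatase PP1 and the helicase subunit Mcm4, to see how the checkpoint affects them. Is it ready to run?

You're crediting a drug's whole effect to one pathway, which misleads if the drug also reaches your readout another way. BES, used to block methanogens, can itself stimulate methane production in lake water, spoiling the subtraction.

In extract, that concern belongs to etoposide. Added with sperm, it can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower bound Cdc7 kinase independently of the checkpoint. The ensuing loss of Mcm4 phosphorylation probably needs both that shortage and checkpoint-recruited PP1. Labs' results vary, so etoposide users should wait about 30 minutes and check against early addition.

Your drug, however, inhibits polymerases and doesn't trap topoisomerase. Expect PP1 recruitment with little visible change in Mcm4, since Cdc7 normally outpaces it. Add the aphidicolin with the sperm, as planned.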